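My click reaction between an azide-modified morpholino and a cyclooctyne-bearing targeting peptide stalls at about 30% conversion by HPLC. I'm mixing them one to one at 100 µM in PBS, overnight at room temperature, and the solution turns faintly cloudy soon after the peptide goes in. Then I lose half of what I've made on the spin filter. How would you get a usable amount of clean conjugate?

Your peptide is probably precipitating in PBS, which would explain both the cloudiness and the stall. Spin a cloudy aliquot, dissolve the pellet in DMSO and check it by HPLC to confirm.

- Dissolve the peptide in DMSO and add it slowly to morpholino in water or dilute HEPES, finishing at 20 to 30% DMSO. Avoid phosphate, which can aggregate cationic peptides.
- Once the mixture stays clear, raise the morpholino to 0.5 to 1 mM if solubility allows, and use 1.5 to 2 equivalents of peptide for 24 hours. Try a small scale first.
- Skip the spin filter, which probably adsorbs the conjugate or traps aggregates. Purify directly by reversed-phase HPLC and lyophilise in low-binding tubes. If you use TFA, dry promptly, because morpholinos are acid sensitive, and exchange the counterion before cell work.

If a clear reaction still stalls, add fresh peptide to an aliquot. Further conversion suggests degraded cyclooctyne or overestimated peptide content. No change points to the azide, so check the morpholino by mass spectrometry. Keep sodium azide, thiols and TCEP out of the reaction.

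For a cationic conjugate that separates poorly, fall back on cation exchange followed by cartridge desalting. Confirm the product's mass and quantify it at 265 nm, allowing for peptide and linker absorbance.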